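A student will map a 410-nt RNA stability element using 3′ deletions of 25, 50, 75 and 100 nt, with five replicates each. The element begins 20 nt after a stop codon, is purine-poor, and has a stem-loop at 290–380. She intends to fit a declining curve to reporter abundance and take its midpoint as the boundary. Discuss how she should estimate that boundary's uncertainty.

**Model answer.** The fit presumes that further removal can only lower activity, yet the series ends with a structure partly present. Remnants can be actively harmful. Bacteria missing one of two signalling partners can show a defect that vanishes when both are gone, possibly because the survivor misfires.

Here, residual stem sequence might misfold the core. Replicates could then give a narrow confidence interval around a boundary that lies much too far out.

Inactive truncations are ambiguous even when consecutive, so she should abandon the curve. She should add deletions of 125, 132 and 140 nt, continuing until cuts through the next whole domain stay inactive. Using a cutoff based on control scatter, she should identify the shortest reproducibly active construct, despite any longer failures, and bracket the boundary between it and the next deeper cut.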